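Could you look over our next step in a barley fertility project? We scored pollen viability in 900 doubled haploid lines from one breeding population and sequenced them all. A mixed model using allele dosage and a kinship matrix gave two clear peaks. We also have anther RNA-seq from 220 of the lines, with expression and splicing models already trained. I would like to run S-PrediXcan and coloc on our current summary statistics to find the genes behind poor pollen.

Doubled haploids come from doubling a single gamete's chromosomes, so each line is homozygous throughout its genome. That settles which statistics to use, and your current ones are fine.

In outbred populations, a fertility allele may do nothing in heterozygotes. Dosage coding then dilutes its signal, and it pays to carry recessive statistics into gene mapping. Your lines have no heterozygotes. Additive and recessive codings compare the same two groups and give the same test, so extra scans would add nothing.

Go ahead by matching effect alleles between the GWAS and the anther models. Supply S-PrediXcan with all variants, whatever their P values, and make separate Bonferroni corrections for expression and intron clusters. Around both peaks, run coloc.abf over windows wide enough to cover your linkage blocks, which may be long in breeding material. Retain significant genes whose PP.H4 is above 0.8. Finally, check that conditioning on the best colocalized variant removes the peak, and plot viability and the RNA measure for the two genotypes. Tight linkage may leave you with several candidates per region.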